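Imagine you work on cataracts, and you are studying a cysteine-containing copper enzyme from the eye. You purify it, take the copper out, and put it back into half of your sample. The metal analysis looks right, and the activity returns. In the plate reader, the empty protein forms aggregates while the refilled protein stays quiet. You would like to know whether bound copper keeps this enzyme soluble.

A quiet trace can come about in two ways. Bound copper may protect, or refilling may have altered the protein. Copper can oxidize free cysteines for good, and both your checks can miss it. In superoxide dismutase, that accompanies blocked aggregation, though causation remains unproven. So save some enzyme you never stripped. Tag thiols with maleimide-PEG and compare band shifts across all three samples. Stress the refilled enzyme where the saved enzyme aggregates, then strip it and repeat. Credit copper only if thiols survived and aggregation returns. Otherwise, compare saved with empty protein, reporting copper occupancy.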